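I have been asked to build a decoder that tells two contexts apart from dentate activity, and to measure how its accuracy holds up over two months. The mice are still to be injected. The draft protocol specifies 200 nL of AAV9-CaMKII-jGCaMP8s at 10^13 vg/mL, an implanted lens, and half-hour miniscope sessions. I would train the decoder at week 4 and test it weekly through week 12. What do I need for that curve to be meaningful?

Before thinking about classifiers, I need to change the virus. That dose of jGCaMP8s in the dentate causes generalized seizures, dozens or more per mouse, and some deaths. GCaMP6s does the same. It also makes granule cells more excitable, and my bet is that this drives the seizures. If accuracy fell, I couldn't tell normal drift from the effects of seizing.

Could I just avoid the bad weeks? GCaMP6s seizures cluster at weeks 6–8 without an optical implant and then mostly subside, but with a fiber they can show up at weeks 2–4. I suspect a lens could bring them early too, which would put even my training data at risk. Healthy-looking mice at week 12 would tell me little.

So I'll ask for GCaMP6f. My fallback, if I need a slow indicator, is AAV9-CaMKII-GCaMP6s diluted 1:50 to nominally 2 × 10^11 vg/mL, with 200 nL injected. Both nearly eliminate seizures over twelve weeks in adults without optical implants. Under a lens, GCaMP6f is my best first try, and I'll need to see that it gives enough clear cells to decode.

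The first mice should get video, EEG and EMG for 24–48 hours every week from week 2 to week 12. I'll calculate 19–23 Hz power in 5-second windows, sliding by 2 seconds, flag anything more than 2–3 standard deviations up, and look at each flagged stretch myself.

I'll also plot whole-field fluorescence before any detrending and look for a slow build-up, a fast rise, a long plateau and a decline. Half an hour can easily miss an event, so the EEG stays. Mice that seize get their own analysis. If we want to credit any change to learning, I'll need untrained mice matched for time since injection.

I'm sending the protocol back today with GCaMP6f and a monitored pilot written in.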